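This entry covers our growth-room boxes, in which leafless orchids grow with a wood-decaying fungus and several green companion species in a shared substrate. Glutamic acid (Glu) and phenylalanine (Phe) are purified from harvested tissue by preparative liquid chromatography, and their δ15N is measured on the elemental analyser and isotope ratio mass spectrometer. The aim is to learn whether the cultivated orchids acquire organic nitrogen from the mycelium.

1. Harvest young, uncolonised orchid shoots, companion shoots and clean mycelium from each replicate box. Baselines differ between boxes, and tissue age affects the values.
2. Collect each chromatographic peak completely, because partial collection distorts isotope ratios.
3. Never classify an orchid by Glu − Phe. Its Glu stays close to the fungal value, but its Phe can climb by about 10–20‰, making the difference look autotrophic. This happens in the plant, whatever the instrument.
4. Record ε = orchid − companion mean for each amino acid within each box. This retains the enrichment that subtraction would cancel.
5. Record orchid − mycelium for each as well. Score uptake as supported when both ε values clearly exceed companion variation and Phe shows the bigger step from the mycelium.
6. Check the mycelium with TP = (Glu − Phe + 8.4)/7.6 + 1, because a sound fungal reference should give about 2–3.
7. Report the finding as provisional, since few plant–fungus pairs underpin it. Demonstrating transfer requires a 15N tracer in spare boxes.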